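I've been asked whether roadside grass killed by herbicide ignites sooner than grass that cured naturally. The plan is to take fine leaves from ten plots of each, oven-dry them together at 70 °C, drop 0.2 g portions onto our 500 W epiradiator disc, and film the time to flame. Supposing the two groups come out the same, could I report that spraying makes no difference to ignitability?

Unequal moisture is the obvious objection, but drying everything together deals with that.

What bothers me more is timing a response while driving it very hard. When a stimulus makes every sample respond within the time taken to start the test, quick and slow samples get the same score. Agreement is then built into the method.

Here the stimulus is contact with the disc, and thin, dry blades have very little mass to warm. Any real gap would shrink towards zero, and I might clear a spraying practice that actually makes the verges easier to light.

So I couldn't report that. Fine grass laid on a 500 W disc can ignite instantly, leaving no delay to compare, and I need gentler heating. I'll fix 2-mm wire mesh about 1 cm above the disc and check with a thermocouple for 370–400 °C at the empty mesh. Grasses typically take about 1–4 s there. I'll pilot both groups, raising the mesh if they flame at once and lowering it if they only smoulder. Once the fastest delay clearly exceeds my placement time, I'll fix the height and run the plots.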